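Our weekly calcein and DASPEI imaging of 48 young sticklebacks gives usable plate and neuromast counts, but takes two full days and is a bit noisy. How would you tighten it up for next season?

I'd first cut the weekly DASPEI, since repeating it can make stickleback neuromast staining unreliable and lower later counts. This doesn't happen in every lab, so check this season against stage-matched siblings stained for the first time. If your regulars stain as well through the final week, you can keep repeating it. Otherwise, follow plates in eight fish with calcein alone, and double stain five new fish weekly for eight weeks, once each. Order those by plate count to infer the neuromast sequence, as you lose individual histories.

Take one side of each fish, score a fixed set of body segments, and do the counting later from coded photos. Image weekly only while plates are forming, and fortnightly otherwise. Time one session this season to see where the hours really go.

Next, overlap staining and imaging. Move fish through the baths in individually labelled mesh-bottomed cups, in batches of four to six, so one batch stains while you photograph another. A typical starting point for DASPEI is 0.005% for 15 to 20 minutes followed by two rinses, but keep your concentration if it works. Stagger the starts, because a variable wait after rinsing is a likely source of noise. Anaesthetise each fish just before imaging in buffered MS-222, around 100 to 150 mg/l. At five minutes per fish, even 48 take only four hours at the scope, so one day is realistic.

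Do the calcein the day before. It stays in bone, and an overnight rinse lowers the background. Calcein and DASPEI also overlap under blue light, so if bright plates hide neuromasts, reduce the calcein or try live alizarin red, checking for bleed-through with singly stained fish. If you only need final plate counts, drop weekly calcein altogether and stain once at the end.

For consistent pictures, lay each fish in a groove in an agarose dish, keep the magnification and exposure fixed, and use fresh DASPEI each session. Include a scale and record standard length, since plate development follows size more closely than age and some of your noise may simply be uneven growth.

Before committing, stain eight spare fish once, photograph each twice with repositioning in between, and score each photo set twice, blind. Disagreement on the same photo calls for clearer scoring rules, while disagreement between photos points to positioning or fading.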